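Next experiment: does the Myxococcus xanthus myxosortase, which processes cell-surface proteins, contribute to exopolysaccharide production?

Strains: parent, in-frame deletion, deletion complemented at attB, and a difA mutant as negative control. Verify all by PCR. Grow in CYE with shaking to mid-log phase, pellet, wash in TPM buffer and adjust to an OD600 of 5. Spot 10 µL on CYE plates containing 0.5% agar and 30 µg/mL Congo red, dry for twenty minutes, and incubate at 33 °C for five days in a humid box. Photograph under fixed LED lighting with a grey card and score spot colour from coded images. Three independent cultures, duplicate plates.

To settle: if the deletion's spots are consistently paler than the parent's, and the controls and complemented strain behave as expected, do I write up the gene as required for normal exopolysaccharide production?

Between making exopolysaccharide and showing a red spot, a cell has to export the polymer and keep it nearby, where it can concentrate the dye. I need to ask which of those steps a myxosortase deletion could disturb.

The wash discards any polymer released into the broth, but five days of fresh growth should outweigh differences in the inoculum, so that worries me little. Before blaming synthesis, export or retention, though, I need to know whether that fresh growth is equal. Could a mutant with an altered surface be harmed by the dye itself? Principles only raise the possibility. There is experimental evidence, though not much, that 30 µg/mL Congo red can inhibit envelope mutants, leaving less material to colour even when exopolysaccharide is normal. Complementation would rescue that too.

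The smallest check is to plate tenfold dilutions of the three cultures of each strain on 1.5% CYE agar with and without that dose, then divide colony counts with dye by those without. If the deletion's ratio and growth match the parent's, toxicity is unlikely and paleness points towards less matrix. If its ratio is severalfold lower, it is dye-sensitive and its colour cannot answer the question.

Since both defects can coexist, I would hold the claim and run that check alongside separate soft-agar plates containing 20 µg/mL trypan blue or 50 µg/mL calcofluor white. Weak staining with both, at comparable growth, supports reduced exopolysaccharide. Normal staining with poor survival means Congo red sensitivity with no detectable exopolysaccharide defect.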